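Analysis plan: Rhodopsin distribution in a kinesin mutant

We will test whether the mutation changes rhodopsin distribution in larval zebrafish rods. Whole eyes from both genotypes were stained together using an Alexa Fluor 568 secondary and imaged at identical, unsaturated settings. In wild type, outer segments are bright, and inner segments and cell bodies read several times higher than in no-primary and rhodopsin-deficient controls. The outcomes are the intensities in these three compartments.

We will use the existing conjugated-secondary images. Tyramide amplification is needed when a sparse transit pool is undetectable even in wild type, leaving no way to see its loss. Here every relevant compartment already exceeds the negative controls, so amplification would only sacrifice sharpness and approximate linearity.

An analyst blinded to genotype will outline each compartment, subtract background and average across cells within each larva. We will compare genotypes separately for each compartment, treating larvae as replicates, and report the intensity differences with confidence intervals.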